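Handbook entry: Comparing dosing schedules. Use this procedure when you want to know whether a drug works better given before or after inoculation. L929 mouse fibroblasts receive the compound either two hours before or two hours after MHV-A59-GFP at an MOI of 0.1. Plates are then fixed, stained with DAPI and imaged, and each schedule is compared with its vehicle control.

1. Fix both arms near the GFP peak, about 20–24 hours after infection, because cell death then rises rapidly.
2. Besides GFP area and cell number, count tight DAPI clusters over 40 μm across. Some syncytia lack GFP, so green signal alone could flatter either schedule.
3. Compare dark clusters with equally dense uninfected wells, since nobody knows how often they occur or whether all are infected.
4. If they are common and infection-specific, include syncytium counts when comparing schedules. If they are rare, use GFP with nuclear counts.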